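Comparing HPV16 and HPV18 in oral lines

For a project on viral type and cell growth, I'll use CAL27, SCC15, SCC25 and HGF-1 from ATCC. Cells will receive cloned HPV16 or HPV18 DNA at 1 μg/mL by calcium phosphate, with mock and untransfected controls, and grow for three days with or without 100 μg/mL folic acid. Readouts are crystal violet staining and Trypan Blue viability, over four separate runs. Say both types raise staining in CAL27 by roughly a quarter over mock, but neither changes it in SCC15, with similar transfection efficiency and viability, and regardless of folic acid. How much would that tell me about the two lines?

Any resident HPV would blur your comparison, since a line already expressing E6 and E7 might gain nothing from extra copies. However, CAL27, SCC15 and SCC25 are established HPV-negative carcinoma lines, and HGF-1 is a normal gingival fibroblast strain. With ATCC stocks, hidden virus is a very unlikely explanation for the flat SCC15 result.

Crystal violet measures attached biomass, so crowding could hide a response. SCC15 would need to be near confluence by day three, which modest seeding and a look at the wells should exclude. Your similar transfection efficiency and viability already argue against poor delivery or selective killing.

The mock also matters, because calcium phosphate can slow growth and precipitates differently without DNA. To produce your result, though, it would have to leave CAL27 about a fifth below its normal staining. Your untransfected wells would reveal that, and empty vector in the mock would cover any effect of plasmid DNA itself.

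You could reasonably conclude that the lines respond differently under these conditions: either HPV construct modestly increases three-day growth in CAL27, while neither detectably does so in SCC15, with no evident influence of viral type or added folic acid. Your Trypan Blue counts can confirm that the extra stain represents more cells. The result would not explain the difference or show that SCC15 can never respond, since the lines differ in genetic background and growth rate, and equal uptake need not mean equal viral expression. Measuring E6 and E7 transcripts in both would be the natural next step.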